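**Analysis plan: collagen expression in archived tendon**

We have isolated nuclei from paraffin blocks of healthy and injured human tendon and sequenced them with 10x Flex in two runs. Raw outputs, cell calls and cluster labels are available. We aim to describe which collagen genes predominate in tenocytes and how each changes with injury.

Probes targeting the same gene can differ in yield by over a hundredfold, even for abundant transcripts. A collagen's total may therefore reflect one probe or three, which could distort comparisons between collagens about threefold.

**Inspection.** Before ranking genes, we will restrict the raw probe-by-barcode matrix to called nuclei and pool both conditions. Each probe's mean, zeros included, will be divided by the largest probe mean for its gene. Barely detected genes will be flagged as unreliable.

**Aggregation.** Probes scoring at least 0.2 will form one list for both runs. For each nucleus and gene, we will divide the retained counts by the number of retained probes, then normalize.

**Checks.** We will repeat this at 0.1 and 0.3, verify that leading probes label the expected cell types, and examine excluded probes in rare populations. Because any gain in accuracy is unproven, rankings from default sums will appear alongside.

**Injury effects.** These tests will use integer sums, since constant probe efficiency largely cancels within a gene.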